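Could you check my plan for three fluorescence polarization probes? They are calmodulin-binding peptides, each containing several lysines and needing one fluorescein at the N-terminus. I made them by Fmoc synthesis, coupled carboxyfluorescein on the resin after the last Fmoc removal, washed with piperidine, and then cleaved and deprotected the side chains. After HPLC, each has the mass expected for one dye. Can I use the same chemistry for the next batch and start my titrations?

Your dye went on while the side chains were still protected. A single added mass leaves the site uncertain when a reagent meets an unprotected protein, where even 2-pyridinecarboxaldehydes can stick at unexpected positions and several reagents deserve comparison. On your resin, the terminal amine was the only available partner, and it formed a stable amide. You can therefore read one dye as one N-terminal dye, without a reagent screen or site mapping. Keep this chemistry for the next batch, determine concentrations from fluorescein absorbance, protect the stocks from light and begin titrating.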